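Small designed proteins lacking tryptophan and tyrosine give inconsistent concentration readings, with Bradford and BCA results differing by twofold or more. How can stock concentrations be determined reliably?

Use absorbance at 205 nm for routine measurements, and check it once per protein against amino acid analysis. The signal comes mainly from the peptide backbone, so it varies far less with composition. Bradford depends heavily on arginine and aromatic residues and responds poorly to small proteins, while BCA is influenced by cysteine, tyrosine and tryptophan, so a BSA standard can mislead in both.

Calculate the extinction coefficient from the sequence using the Anthis and Clore method, or use 31 for a 1 mg/mL solution in a 1 cm path as a first estimate. Dilute to about 10 to 25 µg/mL in water or 5 to 10 mM phosphate, and read in a clean quartz cuvette against an exactly matched blank. Measure three independent dilutions and check that they scale linearly. Accuracy within about 10% is a reasonable expectation. Use low-binding tubes, since adsorption matters at these concentrations.

The main trap is background absorbance. Imidazole, DTT, HEPES, azide, residual TFA and concentrated Tris or chloride all interfere, so desalt first unless dilution makes them negligible. Check the 260 nm reading for nucleic acid as well. If your instrument struggles at 205 nm, use 214 nm with a coefficient calculated for that wavelength.

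For the reference value, send duplicate aliquots of a pure stock for quantitative amino acid analysis. That stock can then serve as a protein-specific standard for BCA or Bradford, which is the easiest route when the buffer rules out far UV. Freeze it in single-use aliquots. Quantitative NMR or a refractive index detector on gel filtration are good alternatives if you have access, but weighing lyophilized powder usually overestimates protein because of water and counterions.

In future designs, add a single tryptophan at a terminus or an exposed site away from the binding surface. It contributes about 5,500 per molar per centimeter at 280 nm and makes the measurement routine.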